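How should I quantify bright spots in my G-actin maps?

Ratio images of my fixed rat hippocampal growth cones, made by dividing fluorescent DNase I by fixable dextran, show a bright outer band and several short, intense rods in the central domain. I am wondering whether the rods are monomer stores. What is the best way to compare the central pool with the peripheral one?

Those rods may well be mitochondria, which bind DNase I and exclude dextran, giving a high ratio without extra monomer. Pointed ends contribute signal too. Find out how much staining in each region is insoluble.

Take sister coverslips, with about twelve cones per group, and repeat across cultures. Fix one group first. Permeabilize the other alive for 3–5 minutes, rinse once, then fix. Use osmotically matched buffer containing 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM MgCl2, 5 mM EGTA, 4% PEG 35,000, 10 µM taxol and 10 µM phalloidin. Stain both at 5 µg/mL and keep imaging constant.

Using background-subtracted DNase I alone, calculate f = extracted mean/fixed-first mean for each region. Report it with your periphery-to-center ratio. Rods that persist are not soluble stores, and a higher central f means you are probably underestimating peripheral enrichment. A higher peripheral f would make the outer band suspect. Multiplying each region's ratio by (1 − f) estimates soluble actin, but this is unvalidated, so retain the uncorrected figures.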